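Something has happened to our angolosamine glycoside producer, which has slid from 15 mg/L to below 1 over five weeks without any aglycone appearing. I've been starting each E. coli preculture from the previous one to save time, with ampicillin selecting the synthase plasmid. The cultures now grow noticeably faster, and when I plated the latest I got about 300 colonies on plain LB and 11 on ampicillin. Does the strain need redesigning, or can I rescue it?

You can almost certainly rescue it. Only about 4% of your cells remain ampicillin resistant, so faster-growing cells without the synthase plasmid have taken over, which also explains the absent aglycone. Beta-lactamase clears ampicillin quickly, and serial passage compounds the loss.

Streak the original glycerol stock on all the antibiotics, or retransform with verified plasmids. Test three or four colonies and freeze single-use aliquots of one making about 15 mg/L. Those eleven survivors are a last resort, as they may carry synthase deletions.

Start every run fresh, use 100 µg/mL carbenicillin, and resuspend precultures in fresh medium to remove beta-lactamase. Repeat the paired plating at harvest, and only change the marker or add a stability locus if substantial loss occurs within one run.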